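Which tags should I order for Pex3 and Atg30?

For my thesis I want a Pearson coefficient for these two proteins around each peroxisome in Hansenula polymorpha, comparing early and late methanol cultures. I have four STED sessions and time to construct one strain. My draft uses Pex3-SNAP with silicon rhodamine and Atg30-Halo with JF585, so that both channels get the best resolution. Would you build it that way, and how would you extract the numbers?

Put GFP on Atg30 and record that channel in confocal mode. Atg30-Halo gives a faint, sparse STED signal that stays sparse when the protein level goes up. You would see roughly where it sits, but you need its intensity variation around the ring, which takes more signal. Independent noise drags r towards zero, so a difference in Atg30 amount between your cultures could look like a difference in colocalisation.

That frees HaloTag for Pex3, which it labels more densely than SNAP-tag. Stain with silicon rhodamine and acquire Pex3 by STED at the same time as the GFP.

For analysis, fit a circle to each Pex3 ring and read both channels along it, with a band twice as wide for the blurrier GFP. Apply a moving average, compute r for each peroxisome, and plot it with Atg30 intensity.

You will be measuring at confocal resolution, and this route hasn't been shown to be more accurate than dual STED. Its attraction is the more usable Atg30 image. With one strain to make, I would make Pex3-Halo Atg30-GFP.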